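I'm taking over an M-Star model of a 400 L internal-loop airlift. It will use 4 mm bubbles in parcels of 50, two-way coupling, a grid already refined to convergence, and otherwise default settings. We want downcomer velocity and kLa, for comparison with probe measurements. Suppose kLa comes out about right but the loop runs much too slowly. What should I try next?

The usual suspect would be poor resolution around the draft tube, but the grid is converged.

I'm more interested in the fact that one computed object represents many real ones, and those objects are all that moves the liquid. Such bundling can keep the amount of material right without keeping its push right, because the solver handles the two by separate rules. If the push is discounted, everything it drives slows down.

Here each parcel exerts N^n times one bubble's force, and M-Star has defaulted to n = 0.5. My 50 bubbles would push like seven, which roughly halves circulation. Slower liquid also retains bubbles longer, adding interfacial area, so kLa barely changes. I could take that agreement as clearing the bubble model, and waste weeks adjusting wall friction.

So I'll first look up the third-law coupling exponent in our version and set it to 1, keeping parcels of 50. At pilot scale that restores the velocities of individual tracking. Merely shrinking parcels to ten should still leave me about a third short. I'll compare time-averaged velocity, holdup and kLa separately against an N = 1 run, and then against the probes. I'll also watch for an unstable surface or local gas fractions above one, especially if we reuse this at plant scale, where full coupling can overload single cells.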